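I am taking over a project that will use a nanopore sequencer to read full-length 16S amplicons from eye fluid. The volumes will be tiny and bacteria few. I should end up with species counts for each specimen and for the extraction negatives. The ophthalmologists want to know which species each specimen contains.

Crossing off whatever the negatives contain is tempting, but minor contaminants appear in some reactions and skip others, so many would survive. That scatter arises before or during amplicon PCR, so changing the sequencer won't remove it.

I need five PCRs from one negative extract, divided before amplification. If they share a dominant contaminant, I'll discard tiny clusters and note each negative's top five species. Within a specimen, the highest count among those species is C.

I'll accept species above C, even if negatives show traces. Between a lower cutoff and C, I'll call them likely, provided all negatives lack them. Below it I'll drop everything, some real species included.

A cutoff of 0.2 × C works for clustered MiSeq reads, but I can't assume it transfers. I'll scale each negative replicate to its top contaminant, put my cutoff where sporadic species multiply steeply, and test it on a diluted, staggered mock community.

Where C is unavailable, I'll measure load. If it's low, I'll report only species that recur across replicate PCRs and that the negatives don't explain.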